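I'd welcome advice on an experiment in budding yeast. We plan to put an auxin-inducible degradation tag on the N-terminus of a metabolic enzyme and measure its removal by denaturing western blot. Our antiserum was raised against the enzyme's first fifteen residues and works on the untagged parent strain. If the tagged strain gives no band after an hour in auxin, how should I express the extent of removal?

Ordinarily one scores the vanished band as degradation, but an antibody that cannot recognise the tagged enzyme gives the same picture. In Plasmodium falciparum, serum against the protein MTRAP's short C-terminal tail misses the protein on denaturing blots once the degradation tag DDtm adjoins that tail. Your enzyme and N-terminal tag may behave differently, but if they behave alike, you would score undegraded enzyme as removed.

First run the parent beside the tagged strain grown without auxin. Probe replicate blots with your antiserum and an antibody against the tag or a distant region. Confirm the antiserum's parental band, then seek a band specific to the tagged strain at the native apparent mass plus the tag mass.

If both antibodies show it, use either. If only the second does, use that one. If only your antiserum does, confirm the band with another independent antibody. If neither does, verify the second antibody, then integration and expression.

Once the fusion is visible, compare matched tagged cultures using linear, loading-normalised signals, and report 1 − (signal with auxin / signal without auxin).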